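A slice of mouse brain, darkened with a stain called Deep Space Black, looks finished as a source of protein. The stain confirms that biotin tags are present, but covers them with avidin. Nevertheless, hot detergent extraction yields protein profiles much like those of unstained slices, probably by unfolding the avidin and uncovering the tags.

A nematode plunged into water at 95°C seems equally useless to a microscopist. Yet fluorescent proteins anchored in its membranes generally stay bright and in place, while the gut's background glow mysteriously fades. The chemistry differs, but each time a firmly attached marker comes through an ordeal.

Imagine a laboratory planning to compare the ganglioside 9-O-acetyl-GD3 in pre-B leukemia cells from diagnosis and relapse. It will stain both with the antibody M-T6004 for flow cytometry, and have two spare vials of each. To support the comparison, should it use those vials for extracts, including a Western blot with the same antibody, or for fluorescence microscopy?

Microscopy appeals because the alternative seems to destroy the evidence: a small lipid has no place among a gel's protein bands. But what is tethered often stays behind. The antibody sees only sugars, and sugars can be bonded to proteins as securely as the biotin in that brain slice. Microscopy would repeat the cytometer's ambiguity, and a change in protein could be published as a change in lipid.

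The extracts are the better investment. Protein-bound 9-O-acetyl sialic acid can endure electrophoresis and transfer, and in these leukemias the antibody finds numerous proteins, probably through sugars resembling the ganglioside's. One band, near 100 kDa, contains sialylated nucleolin, and another lies near 75 kDa. Staining therefore cannot be ascribed to ganglioside alone. One vial should be lysed in 1% Triton X-100 at pH 7.4 for blotting, and the other extracted without alkali for lipid mass spectrometry.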